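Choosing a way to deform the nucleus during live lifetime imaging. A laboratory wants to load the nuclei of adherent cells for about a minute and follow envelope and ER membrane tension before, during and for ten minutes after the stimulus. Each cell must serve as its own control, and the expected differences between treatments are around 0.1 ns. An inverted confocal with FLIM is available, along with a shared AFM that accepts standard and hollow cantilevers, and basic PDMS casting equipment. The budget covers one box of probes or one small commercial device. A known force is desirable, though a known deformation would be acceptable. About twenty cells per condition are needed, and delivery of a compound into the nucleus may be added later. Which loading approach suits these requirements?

Use the AFM on the FLIM microscope, with a bead on a standard cantilever. This gives a known force, precise timing and usually a clean release on the same cell, with much less risk of puncture than a pyramid. Spend the budget on tipless cantilevers of about 0.3 to 1 N/m and glue on 10 µm beads, or buy them ready mounted. Confirm first that the head fits the confocal stage and that its laser is filtered out of the detector.

Calibrate the cantilever, passivate it with PLL-g-PEG or BSA, and approach the nuclear centre at about 1 µm/s. Pilot 20, 50 and 100 nN, then use the lowest force giving a reproducible response. Record three baseline frames, hold at constant force for 60 seconds, retract fully, and image immediately and then every minute. At 15 to 20 minutes per cell, allow six or seven hours per condition, interleaving treatments over at least three days.

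Stain with about 1 µM ER Flipper-TR on glass-bottomed dishes. To resolve 0.1 ns, keep the temperature steady and pool at least 10,000 photons per region per frame, preferably more. An untouched neighbour reveals drift, while a frame with the bead hovering reveals optical artefacts from the probe.

Hollow FluidFM probes are the better purchase if nuclear delivery becomes a firm, near-term plan, since they can both press and inject. They cost more, can clog, and their sharp tips may puncture during loading. Choose sharpened cylinders if you can, though they may need custom milling, because withdrawing a pyramid from a deep indentation can raise envelope and ER lifetimes further and confound recovery. A membrane-permeant compound can simply go in the bath.

If AFM time is scarce or the head does not fit, choose a commercial dynamic confiner with a 3 to 5 µm gap. It compresses many cells reversibly to a known height, though it gives no force reading and loads the whole cell. A homemade PDMS stretcher is cheapest, but focus shifts and variable strain transfer to the nucleus make it a poor match for such small differences.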